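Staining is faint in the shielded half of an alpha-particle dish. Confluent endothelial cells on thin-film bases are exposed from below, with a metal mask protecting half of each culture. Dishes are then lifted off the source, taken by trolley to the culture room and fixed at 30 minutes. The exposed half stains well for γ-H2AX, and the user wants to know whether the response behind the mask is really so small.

Close the shutter and leave the dish in place, warm and with its medium unchanged, until fixation. Cells appear to relay the damage signal, and a trolley ride likely dilutes the local messengers that keep it going. Transported shams have no such signal to lose and cannot compensate. Evidence is limited, so check your own rig by fixing stationary and wheeled dishes at the same interval. Subtract each group's own sham percentage, then take stationary minus wheeled over a preset distance band. Meanwhile, treat the faint response as a probable underestimate.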